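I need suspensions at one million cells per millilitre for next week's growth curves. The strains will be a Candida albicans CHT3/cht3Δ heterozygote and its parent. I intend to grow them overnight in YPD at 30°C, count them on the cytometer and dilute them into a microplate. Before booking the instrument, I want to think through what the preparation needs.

CHT3 makes me think about cell separation. When both copies are gone, mothers and daughters stay attached in YPD broth, at 30°C as well as 37°C. The cytometer records each cluster as one event, so an average of m cells per particle makes the count about m-fold too low. With that genotype I would compare cells per particle with the parent and, if it clustered, try preparing both strains on Winge agar at 30°C.

My strain, though, keeps one copy. Heterozygotes separate normally in YPD, so an event means the same thing for this strain as for its parent. Whatever accounts for the homozygote's behaviour on plates has no bearing on my count. A special plate preparation would cost an extra day and solve nothing.

That leaves the ordinary procedure.

1. I will pick a fresh colony of each strain into the same batch of YPD, with three independent cultures per strain, and shake them overnight at 30°C.

2. I will harvest them together, wash them in PBS and resuspend them with the same mixing, so that handling is matched.

3. I will take my usual quick look under the microscope for contamination and normal yeast morphology.

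4. I will dilute each sample into the cytometer's counting range, run a buffer blank and apply the same gate to both strains.

5. I will calculate the stock concentration as gated events divided by the volume analysed, multiplied by the dilution factor.

6. I will find the stock volume from target concentration × final volume / stock concentration. If a stock were 100 million per millilitre, I would make 50 µL up to 5 mL with medium.

7. I will mix each suspension just before dispensing it, since yeast settle, and include wells of medium alone.

I am booking the cytometer and counting straight from the washed YPD cultures.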